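Can a label misrepresent its carrier? A light-driven ion pump tested in frog egg cells can lose its current when a tag is fused directly to its tail, possibly through obstruction or poor delivery. The pump then looks inactive.

Likewise, two dye-labelled peptides can seem to mix differently within fibers when their dyes are exchanged, probably because each dye alters the contacts between peptides. Both readouts depend partly on the labelling.

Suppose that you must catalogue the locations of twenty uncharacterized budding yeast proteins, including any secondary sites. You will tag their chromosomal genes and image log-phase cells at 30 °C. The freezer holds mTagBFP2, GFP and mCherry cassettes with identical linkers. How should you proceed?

Each entry will describe a native protein using a modified copy, whose added part may gain or lose it binding partners. As with the pump and peptides, the label's contribution could be recorded as the carrier's. Here the known danger is a false second location: many mTagBFP2 fusions show intermittent plasma membrane signal, of unknown cause, that passes untagged and colocalization controls.

1. Start with GFP, and reserve mTagBFP2 for internal markers whose surface signal you can ignore.
2. Confirm surface locations with mCherry, matching promoter, linker, terminus and copy number, since any tag can mislead.
3. Image the versions together on at least three days, scoring rings separately each day.
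4. List the plasma membrane only when both tags reproducibly agree. Mark any blue-only ring as a probable artifact.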